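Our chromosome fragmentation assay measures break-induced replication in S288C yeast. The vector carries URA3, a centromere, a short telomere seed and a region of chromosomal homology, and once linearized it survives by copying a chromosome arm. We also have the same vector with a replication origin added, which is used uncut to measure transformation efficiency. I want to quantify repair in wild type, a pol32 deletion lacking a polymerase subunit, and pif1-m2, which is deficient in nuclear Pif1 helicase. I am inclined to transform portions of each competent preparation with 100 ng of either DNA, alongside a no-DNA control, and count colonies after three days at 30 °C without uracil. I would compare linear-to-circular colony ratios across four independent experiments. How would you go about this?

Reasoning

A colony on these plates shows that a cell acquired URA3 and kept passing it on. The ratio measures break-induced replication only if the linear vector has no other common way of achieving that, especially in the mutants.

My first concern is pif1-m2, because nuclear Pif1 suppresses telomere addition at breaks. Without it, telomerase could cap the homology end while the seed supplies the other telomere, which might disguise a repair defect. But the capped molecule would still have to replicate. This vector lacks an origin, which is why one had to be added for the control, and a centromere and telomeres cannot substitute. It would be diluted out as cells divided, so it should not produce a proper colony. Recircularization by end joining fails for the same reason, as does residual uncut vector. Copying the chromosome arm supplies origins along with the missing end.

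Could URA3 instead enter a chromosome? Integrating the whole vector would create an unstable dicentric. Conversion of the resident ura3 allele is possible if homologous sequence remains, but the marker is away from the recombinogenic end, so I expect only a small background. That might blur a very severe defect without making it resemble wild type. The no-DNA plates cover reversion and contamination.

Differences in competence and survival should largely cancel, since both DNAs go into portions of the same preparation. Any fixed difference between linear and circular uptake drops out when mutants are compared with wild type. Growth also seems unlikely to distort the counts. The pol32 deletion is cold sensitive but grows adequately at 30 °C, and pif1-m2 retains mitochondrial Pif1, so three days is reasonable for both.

That cancellation assumes, though, that the uncut vector forms colonies equally readily in each genotype once it is inside. Could its telomere seed matter in a strain short of a helicase that acts at telomeres? With no free end present, I could just as easily argue that the seed is inert, so logic does not settle it. It has been observed experimentally that a seed-bearing circle can yield no pif1-m2 colonies even when the cells accept a plain centromeric plasmid. That rests on limited evidence, and the seed's role is unproven. Still, heavier plating is unlikely to rescue the count, and too few control colonies would make repair look better than it is.

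Keep your four experiments, but divide by colonies from a URA3 CEN/ARS plasmid lacking telomeric sequence. Use it for wild type and pol32 too, because ratios based on different plasmids are not comparable. A small pilot with both circles will reveal whether yours has this problem. I trust the replacement, while being less certain that your original would fail.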